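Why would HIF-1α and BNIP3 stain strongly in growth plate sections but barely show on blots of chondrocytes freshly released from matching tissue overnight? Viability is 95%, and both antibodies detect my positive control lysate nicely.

Most likely the cells lose both proteins during the overnight digestion. The growth plate interior is hypoxic, but once chondrocytes meet air-equilibrated medium, HIF-1α is degraded within minutes. BNIP3 is a HIF target, so it declines over the following hours. Neither change would affect viability.

I'd consider three causes, in this order:

1. Reoxygenation has erased the signal. Since blots don't need living cells, lightly fix the tissue before digesting it. Mince promptly into 0.1% paraformaldehyde for two hours at 4°C and wash in PBS. Digest at 37°C in 0.1% pronase for one hour, then 0.1% collagenase I overnight. This limits the response to isolation while still releasing cells, whereas the usual 4% may hinder digestion and extraction. It should preserve BNIP3, but HIF-1α may decay before fixation takes hold, so check against frozen growth plate.

Alternatively, skip cell isolation, dissect the growth plates quickly and snap-freeze each immediately. Pulverize under liquid nitrogen, add hot 2% SDS buffer, heat at 95°C for five minutes, sonicate and clear. If you need living cells, mince finely and digest for two to three hours in about 2 mg/mL collagenase II at 1% oxygen, using pre-equilibrated solutions, though protein turnover will continue.

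2. Harvesting is losing what remains. Washes and spins in air allow further degradation, and mild lysis can leave nuclear HIF-1α in the pellet. Lyse directly in SDS and load 30 to 50 µg. Keep the whole membrane, since HIF-1α runs near 120 kDa and BNIP3 near 30 and 60 kDa.

3. The staining is partly nonspecific. A positive lysate validates the blot, but says little about sections. Look for nuclear HIF-1α and punctate cytoplasmic BNIP3, and check with an isotype control plus a second antibody or knockout tissue.

The quickest test is to split one preparation into immediately frozen tissue, tissue fixed before digestion, your usual digest, and a digest with 1 mM DMOG throughout, including the washes. Bands in the frozen and fixed lanes point to loss during isolation, and rescue by DMOG suggests it is oxygen-dependent. DMOG can itself induce both proteins, so the frozen sample is your reference for levels in vivo. If that lane is blank despite good histone H3 recovery, microdissect the strongly stained zone to reduce dilution and revisit staining specificity.

If proteoglycans make the tissue lanes smear, try a methanol/chloroform cleanup. Should material prove too scarce for blotting, use validated staining with in situ hybridization for Bnip3 on promptly fixed tissue.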